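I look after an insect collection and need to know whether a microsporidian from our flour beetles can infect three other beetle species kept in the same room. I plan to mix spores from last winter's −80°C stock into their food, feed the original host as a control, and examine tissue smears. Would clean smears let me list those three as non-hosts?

Your frozen spores would be checked only in their usual host, which may be very easy to infect. In nematodes, Nematocida ausubeli stored for a month at −80°C can infect essentially every permissive animal yet miss a barely susceptible species. That is a reason to check your beetle negatives.

Purify spores from live infected beetles and feed equal doses that day. Alongside the original host, include the hardest-to-infect known host. List a species as having no detected infection only after fresh spores miss it while infecting both controls.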